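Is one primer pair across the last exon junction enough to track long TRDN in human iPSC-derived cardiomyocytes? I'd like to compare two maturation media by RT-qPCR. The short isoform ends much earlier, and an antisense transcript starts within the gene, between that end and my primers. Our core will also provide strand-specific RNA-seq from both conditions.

That depends on your RNA-seq. In mouse heart, an extra sense RNA arises beside this gene's antisense promoter and carries the same final exons, giving an identical amplicon. The human case is unsettled, so look there for a sense first exon spliced to later exons, with no junctions from earlier ones.

If you find one, check the protein by western and try primers from before the promoter to a long-isoform-only exon beyond it. Validate by comparing cells making long protein with cells having the internal RNA without it. If good coverage reveals none, use your last-junction pair.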